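# Adjusting FRAX for old vertebral or multiple fractures

When you estimate ten-year fracture risk, ticking "prior fracture" may not be enough. In Manitoba adults aged 40 or older referred for bone density scans, Canadian FRAX underestimates risk after certain fractures more than two years old, even with bone density and prior fracture entered. Major osteoporotic fracture (MOF) incidence is about 30% above prediction after a clinical vertebral fracture or at least two fractures. Hip fracture incidence is about 70% above prediction after at least two fractures. Unadjusted scores can therefore leave these people below a high-risk threshold.

## Why

This is probably because the yes/no input ignores fracture site and number. Falls or reasons for referral may also contribute, and part of the hip gap may reflect general underprediction.

## What to do

1. Count clinically diagnosed, low-trauma fractures, excluding the skull, cervical spine, hands, ankles and feet. These multipliers are for people with no fracture in the past two years.
2. Run Canadian FRAX with femoral neck bone density and prior fracture entered.
3. After a clinical vertebral fracture or at least two fractures, multiply MOF probability by 1.3.
4. After at least two fractures, multiply hip probability by 1.7.

In this population, expect adjustment to bring average predictions within about 10% of observed risk, though the hip multiplier is less precise. For people with both histories, check calibration and try applying 1.3 just once first.

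## How to check

In follow-up data, divide observed ten-year incidence, treating death as a competing risk, by mean predicted probability. Do this for five histories: no fracture, hip, vertebral, another single fracture, and multiple fractures. An excess confined to the vertebral and multiple groups supports history-specific multipliers. A similar excess everywhere calls for general recalibration.

## How far it reaches

The multipliers pool all counts of two or more and are less certain for men. Don't assume that they carry over to unreferred people or other countries' models. Excess risk also remains when FRAX omits bone density, and after vertebral fractures found on imaging, but those cases may need larger multipliers.

## When unadjusted FRAX is still right

An old hip fracture brings no clear excess over prediction for either outcome, nor does a vertebral fracture for hip probability, although modest hip excesses remain possible. Guidelines often class anyone with a hip or vertebral fracture as high risk, whatever the score.

## The decision

In Manitoba referral patients, adjust for old clinical vertebral or multiple fractures, and add no multiplier for hip fracture itself. Elsewhere, including other provinces, check calibration first.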